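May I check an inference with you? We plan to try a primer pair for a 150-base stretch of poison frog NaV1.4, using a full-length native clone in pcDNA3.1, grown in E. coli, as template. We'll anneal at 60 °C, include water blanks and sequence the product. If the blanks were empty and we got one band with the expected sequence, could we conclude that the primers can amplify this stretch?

A spurious band of the right size would be most people's concern, but sequencing excludes it.

Your template is a long insert copied by bacteria, and those can lose segments, probably because cells with deletions grow better. This frog gene can rearrange even when conventionally codon-optimized. To express the whole channel, the remedy is to resynthesize it with the same protein sequence and the most divergent DNA possible.

For that damage to mislead you, though, your conclusion would have to depend on the rest of the gene. Your preparation may well contain deletions, but losing the target could only weaken or abolish the band, and losses elsewhere cannot undo a correct product. So yes, that result would show that the primers amplify this stretch. Use the clone as it is.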